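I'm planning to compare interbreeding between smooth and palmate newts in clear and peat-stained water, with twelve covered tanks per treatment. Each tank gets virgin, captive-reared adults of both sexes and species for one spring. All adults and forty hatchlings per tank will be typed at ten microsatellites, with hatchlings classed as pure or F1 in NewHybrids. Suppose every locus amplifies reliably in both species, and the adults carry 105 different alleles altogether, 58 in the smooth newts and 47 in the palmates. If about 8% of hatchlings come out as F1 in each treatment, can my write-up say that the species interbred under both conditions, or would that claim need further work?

I have 480 hatchlings per treatment, so 8% means about 38 F1 calls in each. For the claim to be wrong, essentially all of those in one treatment would have to be misclassified or conceived elsewhere.

My first worry is that NewHybrids might call pure animals hybrids because the species share alleles, which can matter with only ten loci. But 58 plus 47 is 105, exactly the total, so no allele is shared between the species among these adults. Since every possible parent is typed, all ten loci are diagnostic for this experiment, whatever happens in wild populations. A true F1 must carry one smooth and one palmate allele at every locus, whereas a pure hatchling has that pattern at none.

Could genotyping error bridge that gap? Amplification is reliable in both species, and dropout would in any case make a hybrid look purer. Mutation or miscalling might alter one locus, but hardly ten in dozens of animals. Mixed DNA from both species would usually give three or four alleles at several loci with markers this variable, so it would not pass as a clean F1 genotype.

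Next I consider where the matings happened. Female newts store sperm, but these are virgin and captive-reared, and the covers keep out stray adults. An unrecognized hybrid among the parents would almost certainly have produced shared alleles in the adult totals. The F1s might come from only a few females or tanks, which would matter for comparing rates or claiming that peat has no effect. However, even one successful cross in each treatment establishes that interbreeding occurred in both.

The risk of a false claim is negligible. I would write that the species interbred in both clear and peat-stained water under these tank conditions, with no further work.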